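One extra galactose caps certain sugar chains in zebrafish eggs. An enzyme routinely used to detect terminal galactose, by clipping it off, cannot remove this cap. Analysts who read "no change" as "no galactose" therefore undercount it, although their usual standards digest normally.

Likewise, nearly identical Listeria isolates can differ in whether they carry the gene used to identify their lineage. A PCR screen finds the reference isolate but rejects some of its closest relatives. In each case, the positive control represents only one version of the target.

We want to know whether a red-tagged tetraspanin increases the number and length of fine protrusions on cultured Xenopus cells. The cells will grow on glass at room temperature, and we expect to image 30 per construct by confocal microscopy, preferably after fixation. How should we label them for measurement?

Here too, success on the controls would say little about a newly induced structure.

| Role | Sugars | Listeria | Frog cells |
|---|---|---|---|
| Detector | Enzyme | Marker PCR | Shared stain |
| Reassuring control | Usual standard | Reference isolate | Native protrusions |
| Liable to be missed | Capped chain | Markerless relative | Induced tubules |

The last column is a suspicion, but it would mean underestimating the protein's effect. There is a precedent: DiI-C18 can incompletely label tubules induced by the protein M6a, making them seem sparse and short despite uniform staining.

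Follow the red tag, and express it on a non-tubulating membrane protein in controls. NBD-C6-sphingomyelin is the shared stain to try, provided that its counts and lengths match the tag's in the same cells. Accept fixed samples only if both groups retain their live tag counts and lengths. Otherwise, measure living cells.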